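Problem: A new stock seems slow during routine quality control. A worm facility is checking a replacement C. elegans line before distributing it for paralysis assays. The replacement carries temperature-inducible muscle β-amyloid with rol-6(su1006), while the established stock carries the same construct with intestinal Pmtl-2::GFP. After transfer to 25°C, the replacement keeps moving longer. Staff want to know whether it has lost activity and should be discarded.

Most people would thaw another vial and repeat the comparison, but a sound stock may lag again. Despite their awkward movement, Rollers tend to paralyze later than GFP-marked worms with the same construct.

Test the replacement beside a validated Roller strain with that construct and the same smg-1 background. In each of at least three runs, subtract the reference's time to 50% paralysis from the replacement's. Investigate expression if a lag persists. Evidence for the marker delay covers only a few strains, so use this direct check instead of allowing a fixed number of hours.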